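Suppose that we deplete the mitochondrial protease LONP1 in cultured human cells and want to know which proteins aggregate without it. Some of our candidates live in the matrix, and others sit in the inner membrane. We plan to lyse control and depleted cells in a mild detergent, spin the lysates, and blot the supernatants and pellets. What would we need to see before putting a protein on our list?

You would need to see extra protein in the pellet even after sonication. COX2 shows why. Extract LONP1-depleted human cells with Triton X-100 or dodecyl maltoside, and this membrane protein pellets. Sonicate before spinning, and less of it does. The matrix proteins CLPX and TID1, however, remain insoluble in sonicated lysates. With gentle lysis alone, you would have lumped all three together.

So once the cells are extracted, save an untreated portion and sonicate the remainder in its detergent, with eight 5-second pulses on ice. Spin both portions cold, keep the supernatants, and wash the pellets twice with PBS. Dissolve each pellet in its starting volume of 8 M urea with 1% SDS. Blot equal volumes, then divide the pellet signal by pellet plus supernatant. CLPX should stay in the depleted cells' pellet, which gives you a positive control.

Whether the released COX2 was ever aggregated is unsettled, so describe such material as detergent-insoluble but sonication-sensitive. List a protein as strongly insoluble only if its sonicated pellet share exceeds that of control cells.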